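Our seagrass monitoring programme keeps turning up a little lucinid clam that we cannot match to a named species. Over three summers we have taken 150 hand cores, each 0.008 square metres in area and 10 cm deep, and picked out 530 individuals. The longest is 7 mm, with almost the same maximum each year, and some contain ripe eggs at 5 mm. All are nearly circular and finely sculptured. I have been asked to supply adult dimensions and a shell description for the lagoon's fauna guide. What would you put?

An entry saying "adults 5 to 7 mm, circular" could end up describing only the younger part of the population. Clams can breed and then keep growing into a different shape. Three summers with one short corer also repeat one blind spot, so the steady maximum is less reassuring than it looks.

I would work through the following before submitting.

1. Make a table of lengths for each collecting device used in the lagoon, with its reach, the depth sieved and the area taken.
2. Above all, examine a large volume of deeper sediment. Where permitted, dig or suction-sample broad plots well below 10 cm, sieving each layer on its own. Look through old dredge collections too, especially bigger lucinids labelled as something else.
3. Calculate how much your cores could overlook. They total 1.2 square metres. Dividing 3 by that area gives an approximate 95% upper limit of 2.5 large clams per square metre, despite your finding none. Clumping loosens this bound, and it applies only to the top 10 cm.
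4. Plot relative height and inflation against length, and compare sculpture along the series. If a trend is still running at 7 mm, do not present that shape as final.
5. Check whether any bigger shells belong to your clam by comparing the size and ornament of the larval shell, or by sequencing DNA.
6. Give maturity and maximum length separately. Until you have deep material, use: "Up to 7 mm in shallow cores, with ripe eggs at 5 mm. Bigger clams may have gone uncollected, so full-grown dimensions and outline are not yet established."

If extensive digging also stops at 7 mm, you can call the clam small with much more confidence. This caution comes from limited observations of deep-sea thyasirids, and digging is how you learn whether it applies in your lagoon. There is no multiplier for turning 7 mm into a true maximum.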